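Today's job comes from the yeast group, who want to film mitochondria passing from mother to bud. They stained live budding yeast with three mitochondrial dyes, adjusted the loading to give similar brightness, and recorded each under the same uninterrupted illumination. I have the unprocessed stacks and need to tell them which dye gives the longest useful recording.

Most people would circle each yeast cell and follow its fading. However, dye released by light-damaged mitochondria can keep shining in the endoplasmic reticulum, making a poor label look durable. I will build an Otsu mask per frame, verify that it holds only mitochondria, and follow its mean, M, against background, B. Plotting [M(n) − B(n)]/[M(1) − B(1)] for each frame n alongside the whole-cell equivalent will show whether the order changes. I cannot assume how quickly yeast leak, so I will also track off-target fluorescence and swelling, each separately.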